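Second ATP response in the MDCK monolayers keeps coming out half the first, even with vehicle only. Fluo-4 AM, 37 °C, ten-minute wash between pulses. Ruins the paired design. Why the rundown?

The likeliest cause is P2Y receptor desensitisation, which can outlast a ten-minute wash after a strong ATP pulse. In order, I'd consider:

1. The receptors haven't recovered. Use ATP near its EC50, often 1 to 10 µM, for 20 to 30 seconds, then wash for 20 minutes with continuous flow.

2. The stores haven't refilled. Make sure the wash contains 1 to 2 mM calcium and glucose.

3. You're losing dye. MDCK cells export Fluo-4 readily at 37 °C, which usually shows as a falling baseline. Add 1 to 2.5 mM probenecid or work nearer 30 °C, and close the shutter during washes. Subtract background and give each pulse its own baseline.

To separate these, replace the second pulse with ionomycin in calcium-free buffer and compare with a time-matched monolayer that never saw ATP. Similar release points to the receptors, while smaller release points to the stores. On another monolayer, give ATP only at the second time point. If that response is also halved, suspect dye loss or declining cell health.

Some rundown needn't ruin the design. If it's reproducible, add your treatment between pulses and compare the second-to-first response ratio with the same ratio in vehicle controls. If it's erratic, give one pulse per monolayer and normalise to a final ionomycin response in calcium-containing buffer.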